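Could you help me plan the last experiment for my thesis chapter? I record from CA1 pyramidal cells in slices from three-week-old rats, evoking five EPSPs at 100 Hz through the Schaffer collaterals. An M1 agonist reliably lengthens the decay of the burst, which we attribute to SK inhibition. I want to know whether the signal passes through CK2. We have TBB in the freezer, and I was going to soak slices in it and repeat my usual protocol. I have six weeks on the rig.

Spend those weeks measuring SK current directly. TBB slows EPSP decay substantially by itself, even when apamin has already blocked SK channels. After your soak, the agonist may add almost nothing to an already long EPSP while still removing about half the SK current. Normalized to that baseline, the result would look like a convincing block.

1. Incubate separate slices for an hour or more in vehicle, 10 μM TBB, 10 μM TMCB as a second CK2 inhibitor, or 100–200 nM Go6976 to test PKC as the alternative.
2. Obtain perforated-patch voltage-clamp recordings with 80 μg/ml gramicidin in a potassium-based internal solution.
3. Add 1 μM TTX and 10 μM XE-991 to the bath to remove sodium and KCNQ currents.
4. Hold at −50 mV, step to +10 mV for 100 ms, and measure the outward tail on returning.
5. Collect tails at baseline, then in agonist, and last in 100 nM apamin.
6. For each cell, calculate the SK fraction remaining, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
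7. Compare each inhibitor with vehicle, giving confidence intervals. If CK2 is required, both of its inhibitors should bring F toward 1.

To keep EPSPs as supporting evidence, first compare baseline time constants across groups in milliseconds. Wash TBB onto untreated cells for 20–30 minutes, and repeat in cells already exposed to apamin. Further slowing in apamin shows an action outside SK channels and makes an apparent block inconclusive. Check whether TMCB tells the same story, too. Steady input resistance offers no reassurance, because decay can lengthen without it changing.

Findings differ between laboratories, so those wash-ins are your check that this applies to your slices. When writing up, remember that small groups cannot exclude a partial role for CK2, and that somatic tails may miss regulation confined to spines.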